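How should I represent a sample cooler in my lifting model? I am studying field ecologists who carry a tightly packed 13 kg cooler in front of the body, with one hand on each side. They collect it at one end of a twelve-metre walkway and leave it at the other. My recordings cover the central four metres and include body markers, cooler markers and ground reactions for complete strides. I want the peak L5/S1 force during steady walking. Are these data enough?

A hasty calculation gets spinal peaks wrong when it gives the hands a load that a table or shelf is still partly supporting. In the first and last quarters of a move between surfaces, peaks can come out as much as about 25% high and too close to pickup or placement. That is when you need handles that measure force.

Your recordings, however, cover only the middle of the walkway. The hands support the whole cooler in every frame and the grip is symmetric, so your data are enough for the usual calculation.

1. Scale the body model to each participant, and select strides with complete ground reactions.
2. Estimate the cooler's centre of mass from its markers, filter the trajectory and differentiate twice to obtain its acceleration, a.
3. Apply F = −(m/2)(a − g) to each hand, with m = 13 kg and g pointing downward at 9.81 m/s². At zero acceleration, each hand should be pulled down by about 64 N.
4. Leave the cooler's mass out of the body model, or you will count it twice.
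5. Run inverse dynamics with the measured ground reactions, followed by your usual muscle and joint force analysis.
6. Inspect the vertical pelvis residual, which is the artificial force that keeps the model balanced. Its peak should be below 5% of peak net external force, and its root-mean-square value below 5% of that force's root-mean-square value. Watch the peak especially, since an average can mask a brief fault.
7. Extract the highest L5/S1 force in each stride and report it as the peak during steady carrying.

There is no reason to discard the ends of your recordings or scale the peaks down. Evidence on modelled hand forces is limited and varies between labs, so let step 6 confirm that the model suits your own data.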